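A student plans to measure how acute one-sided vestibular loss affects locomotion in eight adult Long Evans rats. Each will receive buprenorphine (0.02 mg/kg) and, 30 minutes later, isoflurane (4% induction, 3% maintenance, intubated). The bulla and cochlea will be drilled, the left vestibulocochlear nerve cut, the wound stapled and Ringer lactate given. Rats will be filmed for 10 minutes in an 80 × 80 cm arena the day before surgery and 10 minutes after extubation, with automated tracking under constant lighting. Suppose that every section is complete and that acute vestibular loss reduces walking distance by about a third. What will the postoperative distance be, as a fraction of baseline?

Consider what the rat has been through when filming starts. It received an opioid, then breathed 3% isoflurane, roughly twice the concentration that prevents movement in half of rats, throughout an operation probably lasting 30 to 60 minutes. Buprenorphine reduces the anaesthetic requirement, so this is deep anaesthesia. Unless actively warmed, the animal has also cooled, which slows recovery.

At extubation it is breathing but barely responsive. Over the next ten minutes, isoflurane leaves its brain and it may begin to lift its head and right itself, now with one vestibular nerve silent. It is then put in the arena, drowsy, unsteady, sore and still under buprenorphine. Between minutes 10 and 20 it will probably lie leaning to one side, with occasional crawling, pivoting or rolling. The vestibular loss is present, but the alert, exploring animal filmed yesterday is not.

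For the answer to be two thirds, this recovery would have to cost almost no walking, whereas it probably removes most of it. Familiarity with the arena could also reduce exploration, but by much less. Rolling and tracking jitter could work the other way, adding distance without any walking, so the videos need checking.

I would expect roughly a tenth of baseline, plausibly anywhere from almost zero to a quarter, rather than two thirds. The exact figure cannot be calculated, and most of the fall would reflect anaesthesia and surgery. Even rats with intact nerves would move little at that time. The student should keep the animals warm and film after full recovery, for example at 24 hours, when the vestibular deficit is still marked. Sham-operated rats with matched anaesthesia, analgesia and arena exposure would then allow the nerve's contribution to be estimated.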